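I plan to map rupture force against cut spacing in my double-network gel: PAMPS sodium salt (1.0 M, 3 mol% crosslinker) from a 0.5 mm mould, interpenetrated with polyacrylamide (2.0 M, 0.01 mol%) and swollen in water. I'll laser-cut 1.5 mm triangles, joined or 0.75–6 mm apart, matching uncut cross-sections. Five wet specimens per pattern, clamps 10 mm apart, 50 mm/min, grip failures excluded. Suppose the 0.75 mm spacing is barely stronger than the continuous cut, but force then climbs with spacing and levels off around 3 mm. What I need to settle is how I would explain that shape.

The laser leaves a heat-affected rim exactly where cracks start, so could that produce the curve? The gel is mostly water, which limits heating beyond the cut, and I would expect a rim of roughly tens of micrometres. Rims of 50 µm would take about 13% from a 0.75 mm bridge and 3% from a 3 mm one. That could trim the closest-spacing force, but erasing the bridges' benefit would need damage several times deeper. The continuous cut also has laser-made edges, and the gel damages a much wider region around each tip before tearing. The rim is therefore unlikely to set the shape.

That wider region is the explanation. The brittle PAMPS network fractures ahead of a tip while the long polyacrylamide chains hold the material together, dissipating energy over a softened zone typically hundreds of micrometres across. At 0.75 mm, neighbouring stress concentrations and damage zones overlap, so the bridges soften together and the row behaves almost as one crack. As spacing increases, intact double network survives between the zones and carries more load. By about 3 mm, each cut acts nearly independently, so at matched cross-section further separation adds little.

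I'll describe the curve as a transition from interacting to isolated cuts, with an interaction distance of about 3 mm for this gel and geometry. That distance reflects both the damage zones and the elastic stress fields surrounding them.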